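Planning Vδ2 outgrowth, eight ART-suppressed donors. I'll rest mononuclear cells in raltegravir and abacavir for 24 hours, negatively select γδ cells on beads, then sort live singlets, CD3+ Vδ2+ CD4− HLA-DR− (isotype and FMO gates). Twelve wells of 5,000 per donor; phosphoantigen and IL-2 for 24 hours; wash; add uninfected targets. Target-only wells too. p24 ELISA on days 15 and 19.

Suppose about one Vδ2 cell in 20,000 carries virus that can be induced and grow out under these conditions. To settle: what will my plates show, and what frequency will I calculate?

Expect about two or three p24-positive wells out of twelve for a typical donor, and a calculated frequency near 50 infectious units per million Vδ2 cells. Target-only wells should stay negative, and true positives should hold or rise between days 15 and 19.

Each well receives an average of 5,000/20,000 = 0.25 cells capable of outgrowth. The chance of a positive well is therefore 1 − exp(−0.25), or 22%, which gives about 21 positives among all 96 wells.

I'll calculate frequency as −ln(fraction of wells negative)/5,000. One, two, three, four and five positive wells correspond to about 17, 36, 58, 81 and 108 per million. Most donors will fall in that range even if their true frequencies are identical. Each has a 5% chance of a blank plate, so there is roughly a one-in-three chance of at least one among the eight. I'd report that donor as below about 50 per million, the one-sided 95% upper limit.

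Could stray αβ CD4+ T cells be supplying the virus? They would have to survive bead depletion and then pass both the Vδ2+ and CD4− gates. Even a generous 1% contamination would mean 600 cells per donor. At a typical outgrowth frequency of roughly one per million, those would contribute 0.0006 infectious units, against the three expected. Even a reservoir ten times larger would fall about 500-fold short, so carryover cannot account for these plates, and the virus can be attributed to the Vδ2 cells.

Individual estimates will be too imprecise to rank the donors, so I'll give each with its confidence interval. Pooled, 21 positives out of 96 gives about 49 per million, with a 95% interval of roughly 30 to 75, or about one cell in 20,000.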